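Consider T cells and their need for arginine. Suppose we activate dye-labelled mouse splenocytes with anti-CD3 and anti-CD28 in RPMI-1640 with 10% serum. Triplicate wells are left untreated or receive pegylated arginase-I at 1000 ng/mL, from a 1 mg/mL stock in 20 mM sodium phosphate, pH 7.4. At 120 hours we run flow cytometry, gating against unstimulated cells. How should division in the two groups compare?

The outcome depends on whether arginine disappears before the T cells begin dividing. RPMI-1640 contains about 1.1 mM arginine, or 1.1 µmol per mL. Arginase-I has a specific activity of roughly a few hundred µmol per minute per mg under optimal conditions, so 1 µg/mL could nominally consume a few tenths of a µmol per mL each minute. Neutral pH and a millimolar Km slow this considerably, but even a thirtyfold reduction gives an arginine half-life of only an hour or two. Concentrations should reach the low micromolar range within roughly half a day, whereas the first division takes about 30–48 hours. The enzyme would have to be several times weaker still to lose that race. Later loss of activity would matter little, because no fresh medium restores the arginine.

Cells could partly escape by making arginine from citrulline. However, RPMI contains none, and 10% serum supplies only roughly 5–15 µM, which is too little to support extensive expansion. The ornithine produced by arginase is not an effective substitute.

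The vehicle is another possible difference between groups, but a thousandfold dilution adds just 20 µM phosphate to medium already containing about 5.6 mM. That change of under 1% is negligible.

At 120 hours, untreated wells should therefore show extensive dye dilution, with most live T cells having divided several times, roughly four to seven, and the later peaks perhaps merging. Arginase-treated T cells should remain largely in the undivided peak defined by the unstimulated control, with at most a minority completing one or two divisions. Fewer live cells will probably be recovered from the treated wells, so the comparison should use live, single T cells and report counts alongside the strongly reduced division.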